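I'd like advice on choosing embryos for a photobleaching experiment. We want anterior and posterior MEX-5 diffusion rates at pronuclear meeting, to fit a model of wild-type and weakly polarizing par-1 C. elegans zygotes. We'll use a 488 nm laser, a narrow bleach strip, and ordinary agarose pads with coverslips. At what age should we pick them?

Your measurement is brief, but the specimen is held for some time beforehand, possibly while the property you want is forming. A compromised cell may be sensitive to holding conditions that a normal cell shrugs off, perhaps through loss of redundancy.

Pads compress embryos, and compression during polarity establishment can give variable results in one weak par-1 mutant. Whether diffusion rates would move, or which way, is unknown, but your model could end up fitting the mount.

Pick zygotes that have polarized in the mother and are already in pronuclear migration when covered. Set up the laser and a 2% pad first, since time will be short. Dissect, mount and immediately confirm in transmitted light that the maternal pronucleus is travelling toward the paternal one. Two visible pronuclei aren't sufficient. For either genotype, if the embryos are too young or you can't tell, open more worms rather than letting them age on the pad.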